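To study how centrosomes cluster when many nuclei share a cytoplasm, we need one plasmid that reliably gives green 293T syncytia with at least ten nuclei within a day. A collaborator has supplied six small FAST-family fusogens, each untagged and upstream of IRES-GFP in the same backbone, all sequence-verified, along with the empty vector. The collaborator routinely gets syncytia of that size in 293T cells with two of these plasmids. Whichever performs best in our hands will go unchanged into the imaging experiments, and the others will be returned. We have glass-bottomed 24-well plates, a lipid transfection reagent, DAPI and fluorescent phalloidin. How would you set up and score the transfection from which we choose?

You need one plasmid that makes large green syncytia, and it will be used exactly as supplied. Two of the six already do this in 293T cells for your collaborator, so a straightforward comparison is likely to find a winner.

Think about what a green patch means. GFP marks any cytoplasm that has received the protein, and 293T cells grow in tight clumps, so ten separately transfected neighbours can resemble one fused cell. Phalloidin helps here, because neighbours keep actin borders between their nuclei, while a syncytium has one outline around a shared interior. The empty vector shows how often clumping or failed division fools you, and division alone is very unlikely to gather ten nuclei in a day.

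Brightness could mislead in the other direction, since fusion with untransfected cells dilutes GFP. You should therefore require visible green without ranking by intensity. Might one fusogen lose merely because it is poorly expressed? It might, but that would be equally true in your imaging experiments, so tags and blots would not change your choice. A very aggressive fusogen could make sheets that lift off, but scoring intact, attached cells properly counts that against it.

Seed the glass-bottomed wells, coated with polylysine, to reach about 70 to 80% confluence at transfection, so that cells have neighbours to fuse with. Give all six plasmids and the empty vector three wells each, which takes 21 wells. Use the same DNA mass, about 500 nanograms, and the same lipid ratio throughout. At 24 hours, fix gently with formaldehyde, permeabilise, and stain with DAPI and a phalloidin that is not green. Image the same preset positions in every well.

Count the attached, green syncytia containing at least ten unfragmented nuclei with no actin borders between them, and choose the plasmid with the highest count that holds across its wells and clearly exceeds the empty vector. Score with the labels hidden, and repeat the winner once on another day before returning the rest. I am quite confident this will give you a usable plasmid, although I cannot predict which one.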